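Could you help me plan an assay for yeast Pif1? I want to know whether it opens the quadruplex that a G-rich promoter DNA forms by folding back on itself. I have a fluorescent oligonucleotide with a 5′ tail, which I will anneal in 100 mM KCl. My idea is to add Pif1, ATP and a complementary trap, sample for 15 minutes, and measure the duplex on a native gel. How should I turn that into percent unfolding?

Measure it from the disappearance of the intramolecular band, because any quadruplex assembled from several strands would give the same duplex. With NS3 helicase and a short-loop model RNA in potassium, duplex builds up as the multistrand form declines, without measurable intramolecular loss. That mismatch isn't established for Pif1 or DNA, so let your lanes guide you.

Sample from time zero, with and without Pif1, and divide each band by its lane total, slow bands included. If multistrand material is negligible throughout, use duplex/(duplex + intramolecular). Otherwise, credit Pif1 only with intramolecular loss beyond that caused by trap alone.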